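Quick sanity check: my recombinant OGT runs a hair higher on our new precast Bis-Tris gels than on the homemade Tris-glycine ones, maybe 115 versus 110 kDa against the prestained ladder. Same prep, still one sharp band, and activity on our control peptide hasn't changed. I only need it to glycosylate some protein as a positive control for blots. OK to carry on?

Yes, carry on. Proteins and especially prestained markers migrate differently in Bis-Tris and Tris-glycine systems, so an apparent 5 kDa shift at this size is normal. One sharp band and unchanged activity say your OGT is fine. Your ladder's datasheet probably lists separate apparent weights for MOPS and MES buffers, so use those when labeling blots.

For the positive control, a reasonable start is a few micrograms of a known substrate such as Nup62 or CK2 alpha with 0.5 µM OGT and 1 mM UDP-GlcNAc at pH 7.5, for two hours at 37 °C. Run a matching reaction without UDP-GlcNAc, and freeze both as single-use aliquots in sample buffer. OGT also glycosylates itself, so you may see its band on the O-GlcNAc blot.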